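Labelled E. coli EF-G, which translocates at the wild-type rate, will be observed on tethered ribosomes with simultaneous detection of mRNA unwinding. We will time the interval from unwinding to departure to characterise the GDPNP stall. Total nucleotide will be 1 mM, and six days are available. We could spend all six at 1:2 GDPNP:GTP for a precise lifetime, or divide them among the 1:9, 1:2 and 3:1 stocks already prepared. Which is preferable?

One might fear that the label impairs the factor, but its normal translocation rate answers that.

What matters more is that an inhibited state will be timed with competing substrate all around it. If the two ligands can change places on the bound protein, the wait ends when substrate gets in and continues when inhibitor does. Data from a single mixture cannot reveal this, however many events they contain.

Six days at 1:2 would give a narrow interval around a number that belongs to that GDPNP:GTP balance. Anyone taking it for the complex's own lifetime would expect stalls too long in leaner mixtures and too short in richer ones.

Divide the days. Increasing the analog ratio makes EF-G's long events several times longer as well as more numerous, probably because it escapes by slowly exchanging GDPNP for GTP without leaving the ribosome. Amend the protocol as follows.

1. Run all three ratios at 1 mM total, and add a GTP-only control.
2. Record for several minutes, with a bleaching lifetime near three minutes or a bleaching correction. Treat truncated events as censored.
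3. Fit two exponentials to each condition by maximum likelihood, sharing neither the slow lifetime nor the slow fraction.
4. Check long events for fluorescence gaps, which could mean that the whole protein was replaced.
5. If the lifetime rises with the fraction, report support for exchange and give each lifetime with its ratio.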